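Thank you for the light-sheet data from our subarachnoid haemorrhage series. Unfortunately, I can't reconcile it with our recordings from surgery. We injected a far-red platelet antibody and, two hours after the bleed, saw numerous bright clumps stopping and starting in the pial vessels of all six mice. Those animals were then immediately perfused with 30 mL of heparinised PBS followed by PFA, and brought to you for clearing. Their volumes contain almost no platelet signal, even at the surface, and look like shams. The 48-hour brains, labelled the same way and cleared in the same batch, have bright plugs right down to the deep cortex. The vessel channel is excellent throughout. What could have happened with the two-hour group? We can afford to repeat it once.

Most likely, the perfusion washed the early clumps out. Stopping and starting suggests loosely attached aggregates, whereas 48-hour plugs are probably anchored by fibrin. Their brightness in the same batch argues against failed labelling or clearing.

For the repeat:

1. Record the pial vessels again at two hours, scoring moving and stationary clumps separately, and give any vessel label intravenously.
2. Omit the flush and heparin. Decapitate under deep anaesthesia and fix in the opened skull in cold 4% PFA overnight, then remove the brain and fix for another day.
3. Treat shams and any 48-hour comparators identically, including the delay to fixation, since retained blood contains labelled platelets and can clot after death.
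4. Test haem decolourisation and dye survival on one brain first, matching its vessels to the recording.

Early clumps can also break up on their own, so immersion may not preserve them all. If they still disappear, quantify them from the videos, and treat the existing volumes as showing only flush-resistant plugs.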